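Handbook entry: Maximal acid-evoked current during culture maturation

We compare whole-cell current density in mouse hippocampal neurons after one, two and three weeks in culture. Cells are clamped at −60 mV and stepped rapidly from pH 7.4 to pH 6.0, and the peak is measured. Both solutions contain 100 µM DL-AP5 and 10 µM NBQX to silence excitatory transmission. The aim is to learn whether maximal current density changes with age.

1. Keep the usual blockers. L-AP5 in the racemate potentiates the acid-sensing channel ASIC1a at roughly pH 6.6 to 7.2, where pure D-AP5 is needed. Our step to pH 6.0 saturates the peak, so that enhancement vanishes and DL-AP5 is suitable.
2. Adjust both solutions after adding drugs, keeping each within 0.02 pH units of its target. An acidic holding solution can desensitize channels before the step.
3. Record capacitance and compensate series resistance, because large currents introduce voltage errors.
4. Deliver three brief steps more than a minute apart, with the perfusion outlet in a fixed position. The interval allows recovery, and consistent exchange keeps peaks comparable.
5. Divide the mean baseline-subtracted peak by capacitance to obtain pA/pF. This accounts for the growth of older neurons.
6. Confirm that an ASIC blocker such as amiloride suppresses the response, since this supports the identity of the current.
7. Compare ages across independent preparations, because cells from one dissection share variation. Report peak densities without any correction for AP5.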